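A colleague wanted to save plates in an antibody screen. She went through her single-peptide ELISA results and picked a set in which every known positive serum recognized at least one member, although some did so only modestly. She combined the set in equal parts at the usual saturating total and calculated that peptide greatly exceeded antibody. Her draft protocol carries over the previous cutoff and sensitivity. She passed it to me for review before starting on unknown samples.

Picking peptides for their combined coverage is the customary approach, but it assumes that each response survives pooling. Usually the combined well gives less than the serum's best peptide did alone. Her excess calculation misses the probable cause: unlike peptides separate identical ones, making two-armed binding rarer and antibodies easier to wash off. Intense responses mostly stay positive, while modest ones can drop out in substantial numbers.

I recommend that she withdraw the sensitivity claim and rebuild the coating from equal shares of her strongest peptides. She should test it next to the individual wells on identical sera, weak reactors included, without changing detection reagents. It needs a newly determined cutoff from negative sera, with each serum's no-peptide background removed.

Dividing each mixed reading by that serum's highest single reading gives its retention. Sera whose best reading is under the new cutoff divided by typical retention are vulnerable. Moderate peptides belong only if they win more positives than they cost at matched specificity.

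The penalty is inconsistent across laboratories, especially for pairs and trios, so she should verify her final choice on fresh sera.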